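Supports that we call inert can accumulate dissolved molecules, because weak attractions add up over a large area. Beads carrying mutated DNA, for example, are meant as a blank when isolating a protein that recognises the normal sequence. They still catch some of it, so it may be dismissed as background.

Similarly, microbes embedded in agarose before fluorescent labelling are seen against a brighter haze, possibly because dye lingers in the gel. Dim cells go uncounted, and the community appears less active than it is.

**Exercise.**

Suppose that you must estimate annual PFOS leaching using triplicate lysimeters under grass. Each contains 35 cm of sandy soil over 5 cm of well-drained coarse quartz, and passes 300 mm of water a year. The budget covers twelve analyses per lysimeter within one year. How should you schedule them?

**Solution.** Timing depends on whether anything stores the analyte on its way to the collector. The quartz stands where the beads and gel did, except that PFOS lodges at air-water interfaces between the grains. A test on submerged sand would therefore miss the effect.

Each drained centimetre delays PFOS by roughly 65 mm of drainage, an estimate uncertain severalfold. Here 5 × 65 = 325 mm, or thirteen months. Any schedule is likely to understate the year's leaching.

First reduce the delay below a tenth of total drainage, or 30 mm. That permits less than half a centimetre of sand, so omit it and try fine stainless mesh on a perforated plate. Check that PFOS keeps pace with a conservative tracer through this base under realistic unsaturated flow. Then analyse twelve pooled samples, one per 25 mm. If any underlayer remains, reserve one analysis for extracting it with its pore water.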